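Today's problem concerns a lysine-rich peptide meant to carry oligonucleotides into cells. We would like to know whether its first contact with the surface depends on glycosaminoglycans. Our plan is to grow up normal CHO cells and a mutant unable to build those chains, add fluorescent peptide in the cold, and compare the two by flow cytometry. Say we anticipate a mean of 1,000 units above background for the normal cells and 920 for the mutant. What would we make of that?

A quick verdict of “glycosaminoglycans hardly matter” could miss most of the binding. Let truly deficient cells read 200, and let nine in ten cells in the mutant flask bind like the parent. Nine-tenths of 1,000 plus one-tenth of 200 gives your 920. A real gap of 800 has become 80.

Can a mutant flask get that bad? It is known from one stock of pgsB-618 that heparan sulfate-positive cells can be there at low passage and make up most of the culture a couple of weeks later. So neither the label nor last month's check tells you what you have today.

Take both lines at the passage you are assaying, rest them an hour after trypsin, and stain with an antibody to heparan sulfate. Include a viability dye and a secondary-only control, then read the histograms. A positive parent beside an entirely negative mutant lets you believe your comparison. If you see positive cells in the mutant, set the 920 aside, subclone or obtain a verified stock, and measure again.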